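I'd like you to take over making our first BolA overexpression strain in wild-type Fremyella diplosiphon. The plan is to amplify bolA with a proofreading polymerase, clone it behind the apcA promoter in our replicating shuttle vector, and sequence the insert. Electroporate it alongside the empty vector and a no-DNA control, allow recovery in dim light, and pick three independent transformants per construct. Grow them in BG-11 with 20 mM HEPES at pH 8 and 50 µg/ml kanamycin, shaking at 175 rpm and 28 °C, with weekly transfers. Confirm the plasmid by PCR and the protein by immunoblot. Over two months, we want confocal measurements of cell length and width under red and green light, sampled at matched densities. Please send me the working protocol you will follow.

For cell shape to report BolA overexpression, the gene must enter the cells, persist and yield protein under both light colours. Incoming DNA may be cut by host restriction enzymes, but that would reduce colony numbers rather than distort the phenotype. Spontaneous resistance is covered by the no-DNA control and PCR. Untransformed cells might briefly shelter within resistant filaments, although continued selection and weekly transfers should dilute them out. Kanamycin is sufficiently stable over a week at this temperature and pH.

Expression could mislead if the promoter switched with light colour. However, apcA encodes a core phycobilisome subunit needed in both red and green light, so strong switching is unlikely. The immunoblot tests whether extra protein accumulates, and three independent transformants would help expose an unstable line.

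Can cells making this much BolA survive the planned selection, though? With a strong promoter on a replicating vector, more kanamycin may favour more plasmid copies and a harmful dose of the shape regulator. Reasoning only makes that a possibility. It has been found experimentally that the overexpressor lyses above roughly 3.5 µg/ml, although the evidence is thin and the cause unconfirmed. Using 50 µg/ml, or even 10, risks losing every line.

The controls would give no warning. The empty vector makes no extra BolA and grows at 50 µg/ml, while the no-DNA cells die, so selection would look ideal. All three transformants would share the same vulnerability, and their loss could be blamed on the construct. Even an early PCR or immunoblot could pass, because an overdosed culture can grow at first and lyse several transfers later.

The protocol will therefore change in two ways. First, after cloning, sequencing and electroporation, all three groups will be plated and grown at 3.5 and 2 µg/ml. The planned PCR matters more here, since such doses may let untransformed cells through. Second, a sample will be pelleted at every transfer, with blue or pink supernatant indicating lysis. Immunoblotting and imaging under both colours will use the higher dose that stays free of lysis over several transfers, with the empty vector at that same dose.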